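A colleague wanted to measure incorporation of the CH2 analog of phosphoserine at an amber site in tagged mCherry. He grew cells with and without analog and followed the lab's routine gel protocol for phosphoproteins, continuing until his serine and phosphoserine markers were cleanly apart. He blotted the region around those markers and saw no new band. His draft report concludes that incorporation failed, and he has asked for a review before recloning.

Repeat the analysis on a Phos-tag gel stopped before the two markers separate. Their clean separation is a warning here, because that much running can make the analog band diffuse. The analog can also migrate far more slowly than either marker, despite the weaker binding its pKa implies, so it may have been outside the region transferred. The present blot cannot establish failure.

Add an analog-containing mCherry standard made in E. coli. Too few proteins have been examined to predict its exact position. Try an 8% gel for 100–120 minutes at 25 mA, and settle on the briefest run that keeps this standard compact and clear of the merged markers.

This time, transfer all of the resolving gel. Look for a high band level with the new standard in the supplemented sample only, and report its intensity divided by the combined upper and lower intensities. A remaining lower band is normal.

Before revising the report, confirm that the bands merge on ordinary SDS-PAGE and identify the residue by tandem mass spectrometry. Recloning can wait until then.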